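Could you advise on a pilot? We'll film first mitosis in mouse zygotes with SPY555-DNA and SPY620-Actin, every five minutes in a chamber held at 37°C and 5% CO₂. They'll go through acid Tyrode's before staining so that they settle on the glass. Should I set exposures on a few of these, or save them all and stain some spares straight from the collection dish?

Overnight drift in temperature or pH is the usual fear, but your chamber controls both.

What I notice is that your two candidate pilots reach the stain by different routes. A step taken for handling can also change how well a specimen labels, and an exposure only suits the brightness it was chosen for.

Your spares would still have their zona pellucida, which the acid removes from the others. Settings that flatter the spares could saturate your real embryos and give them needless light all night.

So give up a few of the treated ones. Zona removal is reported to strengthen labeling greatly, small though these dyes are. The evidence is qualitative, and the reason unknown. Take the pilot embryos through the same acid treatment, washes and 1.5-hour stain as the rest, then choose the lowest useful exposure in each channel, leaving headroom for condensed chromosomes.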